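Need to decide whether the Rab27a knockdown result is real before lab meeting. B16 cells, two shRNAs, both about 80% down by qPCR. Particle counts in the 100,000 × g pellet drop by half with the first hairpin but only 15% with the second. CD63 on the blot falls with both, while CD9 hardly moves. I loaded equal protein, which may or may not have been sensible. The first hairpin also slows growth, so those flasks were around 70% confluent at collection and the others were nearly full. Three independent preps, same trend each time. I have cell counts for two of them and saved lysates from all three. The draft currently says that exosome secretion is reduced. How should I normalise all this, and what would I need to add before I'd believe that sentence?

Normalise to viable cell number at harvest. For now, you can say that knockdown lowers CD63 per microgram of pellet, but reduced secretion isn't established. Hairpin 1 had roughly 70 to 75% as many cells, so its halving becomes about a 30% drop per cell, much nearer hairpin 2's 15%.

Before lab meeting:

- Plot particles per cell for the two counted preps. Total lysate protein can stand in across all three if you harvested whole flasks in known volumes.
- Rescale band intensities by total pellet yield per cell, since equal protein loading can hide reduced output.
- Blot the lysates for Rab27a, CD63 and CD9. Steady or increased cellular CD63 fits a release defect, whereas a fall suggests lower expression.

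Unchanged CD9 is plausible, because much of it buds from the plasma membrane, which would also blunt the fall in total particles.

To believe the sentence, I'd want:

- Three preps seeded to finish at matched confluence, collected for 24 hours in EV-depleted medium, with viability above 95%.
- Blots loaded by cell equivalents for CD63, CD9, syntenin and ALIX, with calnexin for contamination.
- Rescue with shRNA-resistant Rab27a, as hairpin 1's growth defect may be off-target. CRISPR knockout is a reasonable alternative.

If those hold, write "Rab27a knockdown reduces release of CD63-positive small EVs", since "exosome" needs evidence of endosomal origin.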